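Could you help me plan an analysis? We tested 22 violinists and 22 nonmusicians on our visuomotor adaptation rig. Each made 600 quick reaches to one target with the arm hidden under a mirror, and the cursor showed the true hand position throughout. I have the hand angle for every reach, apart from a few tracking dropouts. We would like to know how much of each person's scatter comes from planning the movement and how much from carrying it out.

Fit the usual model with constant variances. That assumption becomes risky when people adapt to a perturbation, because planning noise appears to grow with the fast learning state, and a constant fit assigns much of the extra scatter to execution. Your cursor always showed the true hand position, so nothing drove that state far from zero.

1. Center each person's hand angles y. Write y = x + v and x_next = ax − by + w, where x is the plan, a is retention and b is error sensitivity. Execution noise v has variance σ², and planning noise w has variance s².
2. Track the plan's mean m and variance P with a Kalman filter, setting K = 0 at dropouts:

```
F = a − b;  S = P + σ²
K = (FP − bσ²)/S
m_next = Fm + K(y − m)
P_next = F²P + s² + b²σ² − SK²
```

3. Maximize each person's likelihood under y ~ N(m, S).
4. Simulate and refit 600-reach sessions to check precision, then compare σ² and s² between the groups.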